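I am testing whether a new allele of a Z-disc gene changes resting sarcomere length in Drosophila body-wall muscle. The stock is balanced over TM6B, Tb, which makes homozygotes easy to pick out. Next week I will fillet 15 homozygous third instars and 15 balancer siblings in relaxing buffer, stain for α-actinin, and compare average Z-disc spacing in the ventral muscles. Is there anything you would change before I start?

Replace the sibling controls with a non-Tubby strain of similar background, because Tubby itself shortens sarcomeres. Then control for size. Sarcomeres lengthen as third instars grow, so a plain average mixes growth with the effect of your allele.

Pick larvae of similar size, pin them alike, and image only VL3, recording each fibre's full length. Begin with a pilot plot of Z-disc spacing against fibre length in each genotype. Reports from other labs are mixed, and this will show whether the trend holds in your stocks.

Next, commit to a shared window, such as 400–500 µm, and dissect spare animals to cover exclusions. Compare per-larva means of qualifying fibres and state how many you dropped. Confirm that fibre lengths are balanced, then fit `sarcomere_length ~ genotype + fibre_length + batch`, also testing for unequal slopes.

Should the allele cause hypercontraction, matching could conceal its effect, so present both analyses alongside body mass. Finally, assay crawling before claiming a direct role, since less active muscle can develop longer sarcomeres.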